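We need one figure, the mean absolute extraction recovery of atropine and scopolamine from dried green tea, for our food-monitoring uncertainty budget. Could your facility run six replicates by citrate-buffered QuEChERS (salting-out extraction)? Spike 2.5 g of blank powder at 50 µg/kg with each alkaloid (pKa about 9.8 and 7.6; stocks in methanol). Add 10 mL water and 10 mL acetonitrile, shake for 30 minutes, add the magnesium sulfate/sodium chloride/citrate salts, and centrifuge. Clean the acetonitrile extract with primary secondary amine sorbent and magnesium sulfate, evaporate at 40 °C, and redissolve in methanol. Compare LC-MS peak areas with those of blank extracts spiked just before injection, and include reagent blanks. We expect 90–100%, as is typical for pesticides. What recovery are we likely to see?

The spike is 125 ng of each alkaloid, or 12.5 ng/mL in the acetonitrile at full recovery, which should be readily measurable. Tea can suppress ionisation strongly, but your blank extracts spiked just before injection will suffer essentially the same suppression. The ratio should therefore reflect real losses during preparation.

The expectation of 90–100% comes from pesticides that are mostly uncharged during extraction. Citrate holds the aqueous phase at about pH 5–5.5, where only a few atropine molecules in 100,000, and fewer than one scopolamine molecule in 100, are neutral. That helps dissolve them out of the leaf, but when the salts separate the phases, both are water-soluble cations, and a substantial share could remain in the discarded aqueous layer.

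This does not imply recovery near zero. The acetonitrile layer retains water and can carry organic cations with their counterions, while the concentrated salt pushes them towards it. Partial transfer is the reasonable expectation, although the pKa values cannot tell us its extent, or which alkaloid will fare better. With similar phase volumes, 90% recovery requires a ninefold preference for acetonitrile, whereas a more plausible ratio of one to four gives 50–80%.

The later steps seem less threatening. Primary secondary amine sorbent mainly retains acids and polyphenols, and neither alkaloid is appreciably volatile at 40 °C. Both are esters, but the mildly acidic extraction does not favour hydrolysis. Any binding to tea solids or incomplete redissolution would lower recovery further, and your comparison would correctly include it.

Would an alkaline extraction be better? It would probably improve partitioning, but your uncertainty budget needs the recovery of the method used for monitoring. Changing the pH would give a figure for a different method, while a low, reproducible result from this one would still answer your question.

I would expect roughly 50–80%, as a chemical estimate, and would not enter 90–100% in the budget. We should run the six replicates as written, reporting the mean and standard deviation for each alkaloid separately, since one pooled figure could conceal different losses.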